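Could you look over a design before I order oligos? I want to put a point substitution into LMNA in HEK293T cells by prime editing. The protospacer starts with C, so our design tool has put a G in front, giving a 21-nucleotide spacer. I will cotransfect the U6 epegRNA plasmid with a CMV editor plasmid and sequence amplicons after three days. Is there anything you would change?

Order the oligos as designed, with the added G. It helps U6 start transcription, and it is often tolerated in experiments like yours.

That extra base becomes a concern when the editor and epegRNA arrive as a ribonucleoprotein inside virus-like particles. Cells then receive one small, brief dose, with guide often in short supply, and an overhanging G can reduce editing roughly three- to fivefold at some targets. For that route, you would keep the spacer at 20 nucleotides. You are cotransfecting plasmids, however, so your cells will keep making both components for days, and there is no packaging step to limit them.

Sequence the finished construct, and include nearby silent substitutions if the codons allow, since these can help the edit escape mismatch repair. Transfect replicate wells and leave some untreated as a background control. Harvest on day three as planned. For each well, divide the reads that have the intended edit and no indel by all aligned reads, and report indels separately.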